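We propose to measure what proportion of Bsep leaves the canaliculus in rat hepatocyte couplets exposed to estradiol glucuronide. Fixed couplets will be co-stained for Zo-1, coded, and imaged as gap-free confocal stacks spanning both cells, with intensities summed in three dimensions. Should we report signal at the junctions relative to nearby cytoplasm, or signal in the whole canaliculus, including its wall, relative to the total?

The canalicular region mixes labelled membrane with empty space, and a thin sample of any such mixture can be dim merely because it missed the membrane. In single confocal planes, chance cuts through lumen or microvilli probably explain why inside/total fractions detect retrieval poorly.

For that to happen, though, some membrane must go unsampled. These stacks cover the entire couplet, so microvilli absent from one plane are counted in another.

Report the canalicular fraction of the total. It estimates the proportion that you are asking about, which a junction ratio would not give you.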